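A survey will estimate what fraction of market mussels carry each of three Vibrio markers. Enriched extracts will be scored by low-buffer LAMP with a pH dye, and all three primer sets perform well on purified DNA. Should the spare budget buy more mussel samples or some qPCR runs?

Ignoring false positives, expected apparent prevalence equals true prevalence times the probability that a contaminated sample changes colour. More samples cannot raise that probability.

Colour requires both amplification and enough acid to overcome buffering. In autoclaved shrimp, one Vibrio set can amplify without clear colour despite performing well on purified DNA. Mussels might behave similarly, so each marker needs its own check.

Choose qPCR. Spike replicate target-free mussel portions tenfold from 1 to 10,000 CFU per 2.5 g, include unspiked controls, and process normally. Compare both methods' limits, and retest colour negatives for every lagging marker before calculating prevalence.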